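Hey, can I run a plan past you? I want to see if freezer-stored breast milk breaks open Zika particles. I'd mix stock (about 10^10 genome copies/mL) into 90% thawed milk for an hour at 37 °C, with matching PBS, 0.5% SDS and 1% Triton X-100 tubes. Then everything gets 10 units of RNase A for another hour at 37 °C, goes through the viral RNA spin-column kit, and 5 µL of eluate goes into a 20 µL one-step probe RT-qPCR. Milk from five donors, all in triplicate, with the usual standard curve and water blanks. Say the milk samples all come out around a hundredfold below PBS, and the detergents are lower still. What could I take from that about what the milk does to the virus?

I'd start with the logic: intact particles shield their RNA from RNase A, so a hundredfold drop suggests that about 99% of the previously protected genomes became accessible. Milk's own RNases don't spoil that, since they also need access.

My main hesitation is that viral RNA columns were designed for fluids such as plasma and culture supernatant, whereas milk brings fat, casein and calcium. Could poor recovery or RT-PCR inhibition imitate lysis? Water blanks and a clean standard curve wouldn't tell me. But the artefact would need to cost nearly seven cycles in all five donors. Chaotropic lysis and column washing remove most inhibitors, detergents included, and these kits generally recover viral RNA from milk reasonably well. My rough expectation is a loss of a few-fold at worst, unless columns visibly clog. Control RNA added after the lysis buffer, plus a tenfold eluate dilution, would measure that.

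I also wonder whether SDS could inhibit RNase A and undermine the positive control. It can, but that would raise the signal, and your low detergent readings would show that digestion worked well enough.

So I'd take the result as good evidence that stored milk disrupts Zika particles enough to expose their genomes, with roughly 1% remaining protected relative to PBS, give or take recovery. The lower detergent values suggest that milk's effect is less complete. It wouldn't identify the responsible component or show that storage created the activity, which would need matched fresh milk, and quantifying lost infectivity would need a titration.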